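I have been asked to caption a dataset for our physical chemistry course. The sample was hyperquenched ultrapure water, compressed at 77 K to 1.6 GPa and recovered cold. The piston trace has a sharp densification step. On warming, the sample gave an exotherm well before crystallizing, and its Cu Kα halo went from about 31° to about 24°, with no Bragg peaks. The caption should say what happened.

When would a step, an exotherm and a halo shift mislead me? They do so when there is enough solute for a glass to behave like a concentrated solution, which can soften and lose its densification about where water transforms. Then I would check whether the pressure-annealed dense glass still had a separate, lower glass transition, and follow the diffraction through the change. Labs differ over how much solute it takes, so anyone adapting this exercise to solutions should check their own series.

This sample is ultrapure water. With nothing dissolved in it, there is no solute-dominated glass to imitate the transition. The halo positions are those expected for water's two familiar amorphous forms, and the absence of Bragg peaks tells me that this exotherm isn't crystallization. The ordinary reading stands without further runs.

My caption will read: "Compression converts glassy water into high-density amorphous ice. On warming at ambient pressure, it transforms into low-density amorphous ice, releasing heat as the main diffraction halo moves from about 31° to about 24°."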